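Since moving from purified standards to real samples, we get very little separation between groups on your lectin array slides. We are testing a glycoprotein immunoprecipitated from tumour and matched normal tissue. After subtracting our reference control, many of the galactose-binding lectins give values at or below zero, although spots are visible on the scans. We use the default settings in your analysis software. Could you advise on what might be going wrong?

The likeliest cause is over-subtraction, since visible spots giving negative values suggest your reference is brighter than your samples. Please check these in order:

1. The reference may bind these lectins, particularly if it contains the glycosylated immunoprecipitation antibody or tissue glycoproteins. Even galactose-free, yeast-made protein may bind ECL, GSL-1 and EEL, though not in every system. Reanalyse with local background subtraction only, comparing the reference with buffer alone. If it is bright, substitute your own protein, enzymatically stripped of galactose and confirmed negative.
2. Co-eluted antibody may mask group differences. If an antibody-only mock precipitation is bright, crosslink the antibody to the beads or deglycosylate it first.
3. Target amounts may be low or unequal. Match them by western blot and run a dilution series.

Also check that normalisation isn't using a weak or saturated spot, then compare within matched pairs. If separation remains poor, please send us the raw scans, analysis settings and the source and composition of your reference.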